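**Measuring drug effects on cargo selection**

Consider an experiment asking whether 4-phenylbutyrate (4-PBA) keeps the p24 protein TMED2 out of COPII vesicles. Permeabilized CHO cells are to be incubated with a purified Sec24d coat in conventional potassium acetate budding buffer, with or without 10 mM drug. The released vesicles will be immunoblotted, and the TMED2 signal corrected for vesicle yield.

Replace the acetate with chloride. In human Sec24a crystals grown in 500 mM acetate, that anion occupies the B-site arginines used by p24 signals and 4-PBA, so it may also compete during budding. Chloride supports this assay, although it has not been tested alongside acetate. Perform the final membrane wash and reaction in 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2. Store the coat proteins in 500 mM NaCl, and give control reactions 10 mM NaCl to match the drug's sodium.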